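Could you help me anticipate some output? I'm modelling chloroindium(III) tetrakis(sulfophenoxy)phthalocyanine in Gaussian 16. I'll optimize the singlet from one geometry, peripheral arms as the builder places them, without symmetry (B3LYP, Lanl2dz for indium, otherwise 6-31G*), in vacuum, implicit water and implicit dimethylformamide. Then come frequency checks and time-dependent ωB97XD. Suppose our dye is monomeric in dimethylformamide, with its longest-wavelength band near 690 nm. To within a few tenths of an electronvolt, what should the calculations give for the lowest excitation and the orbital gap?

A band at 690 nm corresponds to 1.80 eV. This is the Q band, a nearly degenerate pair of π→π* transitions on the macrocycle. Using one arbitrary arrangement of the arms would matter if those orbitals extended substantially onto them, but they sit mainly on the ring. Rotating the phenoxy groups should shift the excitation by only hundredths of an electronvolt, well inside your tolerance. Solvent shifts should be around a tenth or less, with water and dimethylformamide nearly alike.

The orbital gap depends much more on the functional, because long-range exact exchange widens it without similarly raising the excitation. I am assuming neutral sulfonic acid groups, since a bare tetra-anion in vacuum can put sulfonate orbitals above the ring HOMO.

As rough estimates, expect a strong, closely spaced pair of lowest excitations at 1.8–2.0 eV (about 620–690 nm). The HOMO–LUMO gap should be about 2.1 eV with B3LYP and about 5 eV in the ωB97XD output.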